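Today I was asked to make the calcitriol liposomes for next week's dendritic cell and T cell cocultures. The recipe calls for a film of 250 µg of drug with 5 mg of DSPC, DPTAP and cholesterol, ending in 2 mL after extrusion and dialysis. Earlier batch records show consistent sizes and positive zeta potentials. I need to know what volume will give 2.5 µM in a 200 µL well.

Complete loading would give me 300 µM, but with DSPC I should expect about 2% of that, or 6 µM. Stock would fill roughly 40% of each well, and going anionic wouldn't fix it. We don't need rigid vesicles, so I'll use unsaturated DOPC instead. At about 60% retention, I'd have 180 µM and need just under 3 µL. Size and zeta potential will look much the same either way. These yields are only lightly established, so I'll assay the dialyzed stock by reversed-phase chromatography before settling the volume.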